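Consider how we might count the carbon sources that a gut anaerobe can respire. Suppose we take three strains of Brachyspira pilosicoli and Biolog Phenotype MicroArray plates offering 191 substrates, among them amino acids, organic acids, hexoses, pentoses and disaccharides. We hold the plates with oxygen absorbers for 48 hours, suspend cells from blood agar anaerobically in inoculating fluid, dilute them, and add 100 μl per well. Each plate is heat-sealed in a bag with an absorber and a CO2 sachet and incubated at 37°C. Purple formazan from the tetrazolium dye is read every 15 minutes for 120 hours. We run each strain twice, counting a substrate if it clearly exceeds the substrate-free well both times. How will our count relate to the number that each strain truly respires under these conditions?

I first ask whether purple can appear without respiration. Tetrazolium accepts electrons from chemical reductants as well as cells, and the substrate-free well only tells me what cells and medium do without added carbon. It says nothing about a substrate reacting directly with the dye. Such a reaction would also repeat faithfully, so requiring two positive runs would not remove it.

Could that chemistry be fast enough to matter? Reducing sugars react through their open-chain and enediol forms. Glucose is almost entirely cyclic and is sluggish near neutral pH, but pentoses such as ribose, xylose, arabinose and lyxose are considerably more reactive, as are compounds like dihydroxyacetone, glucosamine and some keto sugars. Substrate is plentiful relative to dye, so only a small fraction needs to react. Here it has five days at 37°C, with no oxygen to compete for electrons, and the formazan accumulates. I would expect clear colour in several such wells, perhaps five to fifteen as a rough estimate. That is enough to distort a count likely to be in the tens, although most amino acids, simple organic acids and non-reducing sugars should be unaffected.

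I also wonder about missing weakly used substrates if oxygen stresses the cells. However, the plates are deoxygenated beforehand, the cells are handled anaerobically, and Brachyspira tolerates some oxygen, so I doubt that losses would offset the false positives.

I therefore expect our count to overestimate the true number for each strain, with much the same false positives in all three, concentrated among pentoses and other reactive sugars. I would run cell-free plates with identical fluid, dye, bags and timing, and count a substrate only when it clearly exceeds both its own cell-free well and the inoculated substrate-free well. Substrates that colour strongly without cells may still be used, so I would leave them unresolved until tested by substrate depletion or product formation.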